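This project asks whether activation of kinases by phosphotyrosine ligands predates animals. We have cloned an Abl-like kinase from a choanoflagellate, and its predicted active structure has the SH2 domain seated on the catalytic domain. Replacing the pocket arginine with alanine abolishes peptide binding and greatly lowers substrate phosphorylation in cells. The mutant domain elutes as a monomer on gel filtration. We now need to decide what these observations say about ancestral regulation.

**Rationale.** Phosphorylation in this assay reflects both what the SH2 domain binds and how well it supports the catalytic domain. An arginine substitution can alter both while leaving a folded monomer, so the low signal could arise even if ligands play no part. Evidence for this side effect is limited to one substitution in one kinase, and we will therefore test for it in ours.

**Procedure.**

1. We will define the contact residues from the active-state model, since an autoinhibited arrangement may use another face.

2. We will collect ¹H-¹⁵N HSQC spectra of ¹⁵N-labelled wild-type and alanine domains with no peptide present, matching pH, salt, temperature and concentration. This is the central comparison, because any difference between empty domains comes from the substitution itself. Backbone assignments will come from ¹³C/¹⁵N-labelled protein.

3. We will score each residue as Δδ = √[ΔδH² + (0.14 × ΔδN)²]. The nearly stationary majority will define the background. We will flag values about two standard deviations above it, along with peaks that disappear. Good dispersion will count only as evidence of folding.

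4. We will display the flags on the model. If they extend into the contact, we will screen other pocket substitutions likewise or assay purified wild-type kinase with and without ligand.

5. We will disrupt the contact separately with a bulky residue or charge reversal, verify unchanged peptide affinity, and measure activity. We will start on the SH2 side to avoid harming catalysis directly, reversing adjacent charges together if necessary.

6. For a predicted salt bridge, we will also reverse the partner charge. Rescue would strongly support the contact and argue against misfolding.

**Interpretation.** Flags confined to the pocket will support ligand-dependent activation in this organism. With flags at the contact, we will report that activity needs an intact pocket that appears coupled to the interface, and base no evolutionary claim on this mutant alone. Shifts can also reflect altered charge nearby, so they will not establish a weakened contact.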